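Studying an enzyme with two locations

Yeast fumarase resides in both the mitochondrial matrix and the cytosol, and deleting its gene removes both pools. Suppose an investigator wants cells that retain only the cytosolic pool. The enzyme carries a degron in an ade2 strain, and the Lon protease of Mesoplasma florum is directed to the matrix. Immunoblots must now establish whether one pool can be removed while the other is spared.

Success depends chiefly on the state of the culture at harvest. Cells for fractionation are customarily collected during exponential growth in rich medium. In an ade2 strain, however, the protease causes detectable loss only after adenine becomes scarce and division slows. Constitutive expression is insufficient, and the customary preparation can give a false negative.

The cells should instead be grown from fresh colonies in synthetic medium with 2% glucose and 19 mg/L adenine. They are shaken at 30°C for 16–18 hours and receive neither fresh medium nor extra adenine. A red colour signals exhaustion, and fading of a tagged matrix GFP reporter confirms degradation.

Because the surviving cytosolic enzyme can mask the loss in whole-cell extracts, mitochondria are isolated and treated with proteinase K before blotting. The cytosolic fraction is blotted separately. Both are compared with fractions from protease-free and degron-free cells harvested alongside.

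Why adenine matters is unknown. The evidence comes largely from W303 ade2 cells, and prototrophs are untested, so other backgrounds should first be checked with the reporter in high and low adenine.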